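Does a cold sample stay as you left it? A truncated protein can degrade during a chilled binding assay in cell lysate, possibly through the proteasome. It then captures little of its partner and is mistaken for a poor binder.

Likewise, peptide–RNA delivery particles refrigerated for weeks can become gentler on cells, perhaps because free peptide gradually leaves solution. The mechanisms differ, but in each case components left together keep changing, so age helps determine the result.

Exercise

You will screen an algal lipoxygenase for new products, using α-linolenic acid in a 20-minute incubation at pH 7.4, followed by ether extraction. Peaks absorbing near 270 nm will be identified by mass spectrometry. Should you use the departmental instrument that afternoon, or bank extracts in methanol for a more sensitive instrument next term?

Solution

Use the afternoon slot, because banking leaves products in contact with a possible reactant for months. Methanol corresponds to the lysate, and any allylic epoxide to the vanishing protein. Such epoxides needn't disappear in seconds as leukotriene A4 does: the 15,16-epoxytriene from this substrate apparently survives 30 neutral minutes and extraction. Stored in methanol, it yields two 9-methoxy-16-hydroxy diastereomers, 1:1, which you might announce as new enzyme products. For the algal enzyme, this remains a suspicion.

Work up with little acid and no heat, keeping methanol contact brief. To settle the suspicion, hold spare aliquots in methanol and dry acetonitrile at −80°C under argon, then compare both with the fresh profile. Report any methoxy pair growing only in methanol as a solvent artifact.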